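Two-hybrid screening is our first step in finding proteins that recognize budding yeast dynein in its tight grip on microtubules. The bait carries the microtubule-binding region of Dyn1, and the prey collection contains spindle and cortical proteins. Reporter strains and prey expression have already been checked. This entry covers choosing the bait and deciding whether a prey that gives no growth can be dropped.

1. Sequence the bait, because good expression says little about conformation. A seryl-tRNA synthetase (SRS) fusion of Dyn1 3015–3309 acts as the weak 89:82 stalk register, even when labeled 85:82. Real partners can therefore give blank plates.
2. Make the main bait by placing Dyn1 3097–3220 between SRS's outgoing helix (23 residues) and return helix (29 residues), with no flexible spacers. Replacing the stalk this way favors strong binding.
3. Validate a purified version, since growth cannot report microtubule affinity. Using excess polymerized tubulin T, fit fraction bound = Bmax × T/(Kd + T). Look for approximately 1 µM.
4. Screen alongside 3015–3309 to suggest state preference, and alongside kinesin–SRS to expose scaffold binders.
5. Retest suspected stalk binders in vitro before dropping them, because the graft lacks their site. Use 3019–3309 (85:82), cross-linked through K3077C/A3250C in non-reducing buffer. That disulfide cannot be relied on inside cells.
6. Follow up hits with whole motor domain, comparing no nucleotide against ATP plus vanadate, because the graft's conformation is inferred from affinity alone.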